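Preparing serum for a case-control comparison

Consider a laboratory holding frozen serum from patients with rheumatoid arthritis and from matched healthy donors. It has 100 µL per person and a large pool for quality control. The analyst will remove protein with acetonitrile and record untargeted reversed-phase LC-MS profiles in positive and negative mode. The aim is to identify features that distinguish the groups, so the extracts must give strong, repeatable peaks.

The key step is to bring the serum to 1% (v/v) formic acid before any solvent is added. Direct precipitation gives clean extracts, but their signals can be weaker and more variable. The probable, though unproven, explanation is that hydrophobic metabolites remain on carrier proteins and enter the pellet unless acid releases them. Internal standards delivered in the solvent may not reveal this.

Dose and order both matter. Concentrations below 1% fall short, while raising the dose as far as 5% brings no further benefit. Neither acidifying the finished extract nor using an acidic eluent recovers the signal. Acid premixed with the acetonitrile works, but slightly less reproducibly.

1. Thaw the serum and calculate acid volume = sample volume / (stock percentage − 1). For 100 µL and 10% aqueous formic acid, this is 11.1 µL.
2. Add the acid, vortex for 30 seconds, and place on ice for a short interval that is the same for every tube.
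3. Add four volumes of cold acetonitrile, about 445 µL, and vortex for another 30 seconds.
4. Chill for 30 minutes and centrifuge at 16,000 × g for 15 minutes at 4 °C.
5. Collect the supernatant. Process blanks and pooled controls in the same way.

The solvent ratio, times and spin settings are conventional starting points.

Because the evidence comes from a single laboratory, first extract at least five pool replicates with acid and five without. For every feature, calculate the coefficient of variation as 100 × standard deviation / mean. Accept the pretreatment if intensity increases, more features lie below 30% and 5% variation, and priority analytes are retained. Expect higher signal in both polarities and tighter replicates mainly in positive mode. Total feature count is a poor guide and may dip.

Never mix extractions within a study, since they can highlight different discriminating features. Glycine, phenylalanine, tryptophan and glutamine may lose signal. Highly polar or acid-labile targets, lipidomics, and other solvents or matrices need separate validation.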